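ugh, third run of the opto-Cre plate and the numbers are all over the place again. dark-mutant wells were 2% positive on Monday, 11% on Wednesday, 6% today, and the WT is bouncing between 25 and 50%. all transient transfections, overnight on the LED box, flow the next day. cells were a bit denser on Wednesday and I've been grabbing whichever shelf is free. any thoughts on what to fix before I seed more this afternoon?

Fix seeding density first. Both constructs are swinging, which points to variable transfection, and Cre turns any extra leak into permanently positive cells.

Count today and seed the same number every run, aiming for about 70% confluence at transfection. Use one master mix per construct, keep the timing fixed, and include a fluorescent transfection marker so you can score recombination within a fixed expression gate. If background stays high, try a quarter as much Cre plasmid, topped up with empty vector.

Claim one shelf too, and check the medium temperature under the LEDs, since heat can increase leak.

Add reporter-only wells and a foil-wrapped duplicate plate. If only the lit mutant wanders, suspect the box. If both do, it's probably still expression. If the mutant is consistently higher in light and is an AsLOV2 C450 substitution, it may still be switching overnight. Q513L may lock it better, though not in every construct, so check it against foil too.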